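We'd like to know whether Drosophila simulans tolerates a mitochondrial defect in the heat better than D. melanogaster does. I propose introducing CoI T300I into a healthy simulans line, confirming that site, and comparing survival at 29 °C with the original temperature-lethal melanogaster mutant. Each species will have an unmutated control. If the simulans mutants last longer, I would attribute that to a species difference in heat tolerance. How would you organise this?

The two mutants will inherit different mtDNA around T300I, including whatever your simulans line encodes at CoIII 109. Within melanogaster, that residue alone separates death within five days at 29 °C, with leucine, from normal lifespan, with proline. Proline may protect the enzyme's binding of cardiolipin. Longer survival in simulans could therefore reflect your donor's variant, and unmutated controls would not expose it, since the melanogaster variants are equally healthy without T300I.

Before constructing anything, align the whole mitochondrial coding region of several candidate simulans lines with your original mutant's. Choose the closest, favouring leucine at the corresponding position, and transmit it through females. Confirm both sites and a single mtDNA type afterwards.

Other differences will remain between species, so leucine cannot guarantee lethality in simulans. Run a small trial at 29 °C beside the original mutant and each species' nuclear-matched control. If the new mutant is heat sensitive, expand the survival comparison. If it stays healthy, check CoIII first and hold off attributing the result to the species.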